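Seeing nearly every expected compound in a mass spectrometry run, you might assume that the software has lost nothing. Yet its intensity threshold can keep the strong signals while deleting faint companions needed to calculate molecular masses. A rule tailored to obvious cases can fail one entire category without looking broken.

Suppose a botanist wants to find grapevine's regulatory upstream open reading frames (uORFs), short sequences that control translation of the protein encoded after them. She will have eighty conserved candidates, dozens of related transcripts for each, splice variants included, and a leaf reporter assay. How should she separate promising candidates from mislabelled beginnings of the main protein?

She too must sort before testing, and a boundary drawn around the clearest examples will exclude real ones at the margins. Her strong signals are uORFs that always stand alone. Her faint ones are regulators sometimes spliced onto the main coding sequence. Rejecting everything fused in distant species would erase that category.

As it happens, a true regulator can be fused in about a quarter of related transcripts, across widely separated plants. She still needs a filter, since protein fragments do occur, but one calibrated on known regulators. With at least ten transcripts per candidate, she should set aside those fused in 30% or more, which leaves the known plant families in. Anything just short of that is unsettled and belongs in her reporter assay.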